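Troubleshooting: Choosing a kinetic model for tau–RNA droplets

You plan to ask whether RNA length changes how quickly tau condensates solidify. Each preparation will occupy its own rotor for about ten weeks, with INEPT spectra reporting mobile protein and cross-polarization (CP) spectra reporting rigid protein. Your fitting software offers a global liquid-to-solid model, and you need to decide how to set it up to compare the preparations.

The global model makes every gain in CP come with a loss in INEPT. That constraint fails for droplets of a FUS fragment, where solid appears within hours of packing and spinning but INEPT sharpens and increases over the following weeks. Agreement between laboratories is incomplete, and tau with RNA is a different system, so check each rotor. If a rise does occur, a linked fit could misreport it as an effect of RNA on solidification.

**Unlink the signals.** Give INEPT and CP separate curves, and permit INEPT to move in either direction. Leave initial CP adjustable and do not predict late behavior from early slopes. Without calibration, neither curve measures a quantity of tau.

**Collect comparable data.** Freeze a portion of each preparation. A reasonable starting schedule is repeated pairs of spectra from packing to 48 hours, followed by days 37 and 73, at 278 K and 17 kHz spinning. Store rotors at room temperature. Reuse the same settings, include an intensity reference, and weigh each rotor every session to catch evaporation.

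**Test for growth.** Compare integrated signals from the fresh, two-day and five-week spectra, since heights also respond to linewidth. Budget about 10% session error for CP and measure your own for INEPT. Where INEPT stays within error or falls, fit that trend.

**Follow up any increase.** Finish collecting, then load the rotor contents and the frozen portion side by side on a peptide-resolving gel. Cleavage could create mobile fragments, and a parallel supernatant cannot vouch for what happened inside the rotor. Treat new bands as possible degradation, and redo that preparation with sterile handling and protease inhibitors. If the tau is intact and no weight was lost, record the increase as aging behavior of unassigned cause.

**Make the comparison.** Judge the effect of RNA length on rigid signal from the CP curves, and present INEPT as a second result.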